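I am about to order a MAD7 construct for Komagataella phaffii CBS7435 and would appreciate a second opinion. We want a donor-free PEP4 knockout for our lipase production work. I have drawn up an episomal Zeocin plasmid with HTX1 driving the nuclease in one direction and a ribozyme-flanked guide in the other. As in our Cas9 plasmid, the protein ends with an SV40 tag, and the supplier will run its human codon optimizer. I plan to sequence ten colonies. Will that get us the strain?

Probably not as drawn. The SV40 nuclear localization signal (NLS) works well for Cas9, but with human-codon MAD7 in this yeast it usually gives few mutants or none. The first two changes below matter most, and they belong together.

1. Replace SV40 with the NLS from K. phaffii Set7. Order full-length MAD7 without its stop codon, followed in frame by that NLS and a stop codon. Do not keep both signals, since the benefit of stacking them is unknown.

2. Supply the exact human-codon sequence of a gene validated with Set7, and forbid reoptimization. Human optimizations encoding the same protein can differ severalfold in editing. If you cannot obtain a validated one, compare several versions or use the developer's E. coli-optimized gene with Set7. Avoid defaulting to K. phaffii codons, which can give fewer transformants and no editing with Set7.

3. Use the guide scaffold that the developer designates for E. coli. This has a smaller effect.

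4. Pilot against GUT1, with an empty-vector transformation alongside. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. If editing is low, revisit the NLS and coding sequence as well as the guide. If transformants are scarce, suspect toxicity, although its mechanism is unproven.

5. Test several PEP4 guides and measure the edited fraction p for each. The chance of finding a mutant among n colonies is 1 − (1 − p)^n. Your ten colonies are ample at p = 0.6, but give only about one chance in three at p = 0.04.

These design preferences rest on one locus in one vector system, so let your pilot decide. PEP4 may edit less readily than GUT1, and Cas9 remains the more dependable choice if licensing and target sites permit.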